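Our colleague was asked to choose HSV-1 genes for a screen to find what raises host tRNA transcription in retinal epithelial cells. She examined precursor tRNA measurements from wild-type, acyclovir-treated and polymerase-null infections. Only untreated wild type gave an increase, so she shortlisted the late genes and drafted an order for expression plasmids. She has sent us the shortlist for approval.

Hold the order, because the shortlist assumes that replication is required. Both blocks also deplete viral RNA overall, which could explain the missing increase without implicating any late gene. She should first test an ICP4 mutant, which transcribes immediate-early genes abundantly but cannot replicate. She should also compare viral reads per million spike-in reads across all infections, spiking equal total RNA before rRNA removal. If the mutant raises precursors with no genome amplification by qPCR, she should instead shortlist transcripts that are higher in every inducing infection than in the polymerase-null one. Possibly no single gene is responsible.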